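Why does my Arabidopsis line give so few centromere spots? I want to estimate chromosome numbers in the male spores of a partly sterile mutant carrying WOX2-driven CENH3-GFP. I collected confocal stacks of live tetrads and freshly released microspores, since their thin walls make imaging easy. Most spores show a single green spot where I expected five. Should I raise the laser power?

**Best answer:** Move to older buds. Your spot is probably autofluorescence, which mimics a centromere in meiocytes, tetrads and young microspores, even without a transgene. It disappears at the mid-uninucleate stage, and WOX2-driven labeling starts only at the late uninucleate stage, so more laser power will not help.

Count through whole-nucleus z-stacks of late uninucleate spores, which are enlarged and vacuolate with one decondensed nucleus. Skip dividing cells with doublets. Results vary between labs, so check the timing by imaging diploid reporter and nontransgenic buds of successive ages with identical settings.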